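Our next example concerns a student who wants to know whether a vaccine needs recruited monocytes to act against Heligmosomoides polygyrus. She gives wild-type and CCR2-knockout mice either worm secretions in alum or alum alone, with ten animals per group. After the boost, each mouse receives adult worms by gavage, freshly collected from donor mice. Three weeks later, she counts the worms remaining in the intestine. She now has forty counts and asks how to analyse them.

You may remember that this genotype can cost you a control group. After a larval challenge, the parasites develop inside the intestinal wall and break back out about seven to nine days later. Unvaccinated CCR2 knockouts can die with gut bleeding at that point, so you would arrange early samples and a comparison that could do without them.

But look at what she put into her mice. Transferred adults settle in the lumen, so there is no larval emergence to injure the wall. She also has a count from every animal she started with.

She should therefore run the ordinary factorial analysis. Fit the counts with genotype, vaccination and their interaction, using a negative binomial model if they are overdispersed. Within each genotype, calculate protection as one minus the vaccinated mean divided by that genotype's own alum mean. Then report the interaction with its confidence interval, because it estimates how much the vaccine's effect changes without CCR2. She has no reason to add an early harvest or borrow another genotype's controls.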